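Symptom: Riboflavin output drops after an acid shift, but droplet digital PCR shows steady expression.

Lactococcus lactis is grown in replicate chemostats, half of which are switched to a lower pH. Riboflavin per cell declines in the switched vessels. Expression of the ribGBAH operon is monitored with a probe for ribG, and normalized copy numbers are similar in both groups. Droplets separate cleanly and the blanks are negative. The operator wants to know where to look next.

The only probe lies in the first of four genes. Digital PCR counts that stretch of RNA precisely, but cannot see the other three. Early termination, internal promoters or uneven decay could lower some and raise others while ribG holds steady. A PCR product spanning a gene junction would rule out none of these.

Action:

1. Write down each gene's role, including any associated transport or regulatory genes.

2. Put an assay inside every gene, starting with stored cDNA. This is the essential repair. If capacity is short, cover each role and transcription unit, with several synthesis genes, and limit your claim to those.

3. Sample switched and unswitched vessels before the shift, during it and after restoring pH, at a fixed time of day. Responses may begin on different days.

4. Determine riboflavin per cell and a stress measure, such as membrane integrity, from those same draws. Allow for both to lag behind RNA.

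5. Divide each target's copies by the geometric mean of the reference copies and take log2. Switched minus unswitched gives the log2 fold change. Graph each gene over time with intervals based on replicate vessels. Pooling genes can hide opposing movements.

6. Model the log values on gene, pH, time and their interactions, with random effects for vessel and RNA extract. Look for interactions involving gene and pH together. One significant gene beside a nonsignificant one does not establish a difference.

7. See whether the copy ratio of two rib genes moves with pH, since the references cancel in that ratio. Verify anything unexpected with a second assay in that gene.

Interpretation: Describe an operon-wide response only if the genes agree. Otherwise, list them separately and say which follow riboflavin. Dismiss an expression change only if every interval excludes a meaningful one. Evidence for such splits is limited, and these checks will show whether your system has one.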